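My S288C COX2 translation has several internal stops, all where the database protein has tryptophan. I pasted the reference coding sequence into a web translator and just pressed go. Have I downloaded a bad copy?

Your copy is almost certainly fine. Web translators default to the standard genetic code, where TGA is a stop, but yeast mitochondria read it as tryptophan.

Choose "Yeast Mitochondrial" (NCBI translation table 3) and translate again in frame 1. Both ExPASy Translate and EMBOSS Transeq offer it. You should get 251 amino acids with only the final stop.

Pick the yeast table specifically, because other mitochondrial codes also remove those stops but read CTN codons as leucine, where yeast uses threonine.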